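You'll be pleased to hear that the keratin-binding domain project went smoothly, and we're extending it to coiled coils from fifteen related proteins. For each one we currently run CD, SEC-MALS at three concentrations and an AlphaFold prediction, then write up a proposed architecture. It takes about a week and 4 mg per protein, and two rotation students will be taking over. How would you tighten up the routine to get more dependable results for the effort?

I'd run AlphaFold first and make the experiments tiered, so that only ambiguous proteins get the full treatment.

- Predict dimers, trimers and tetramers for all fifteen, and check that construct boundaries don't clip the coil. Don't let confidence scores decide stoichiometry or orientation.
- Confirm each prep by intact mass. Measure concentration at 205 nm if aromatics are scarce, since errors feed directly into helicity.
- Standardise CD at about 0.15 mg/mL in a 1 mm cell, with a 1 °C/min melt and a rescan after cooling.
- Start SEC-MALS with one 100 µL injection at 2 mg/mL. Add the dilution series if the peak tails, its mass slopes, or it lies over 10% from a whole oligomer.

Straightforward proteins should then need about 1 mg. Spend the savings on repeating with an independent prep and testing shape and helix orientation, which your current measurements don't establish. Disulfide formation between engineered terminal cysteines is a cheap orientation test, while FRET is better if native cysteines interfere.

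Use batched SEC-SAXS for shape, since an extended dimer and two hairpins can share the same mass and helicity, and AlphaFold can pick the wrong one. Compare Dmax with the predicted length, and check the cross-sectional radius (roughly 8 to 9 Å for two helices, 10 to 14 Å for four). Without shape data, report the architecture as untested.

Have both students begin with your characterised keratin-binding domain, then keep it as a control in each batch of four or five. A one-page report with fixed pass criteria, separating measured from predicted features, will keep their conclusions comparable.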